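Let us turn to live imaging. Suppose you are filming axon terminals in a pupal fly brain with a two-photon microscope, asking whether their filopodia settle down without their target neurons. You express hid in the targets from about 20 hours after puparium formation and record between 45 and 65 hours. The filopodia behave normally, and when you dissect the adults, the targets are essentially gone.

But what were those filopodia touching while you filmed? Hid must build up, cells must die, and debris must disappear. Half the membrane signal can outlast two days of expression, although that is a rough figure from one cell type. So label the targets with membrane GFP and fix siblings at 45, 55 and 65 hours. Divide GFP by neuropil counterstain, then divide that ratio by its value in age-matched controls. This gives the fraction remaining. Drivers that tie in adults can differ enormously here, so include earlier ones and pick the lowest fraction compatible with intact tissue.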